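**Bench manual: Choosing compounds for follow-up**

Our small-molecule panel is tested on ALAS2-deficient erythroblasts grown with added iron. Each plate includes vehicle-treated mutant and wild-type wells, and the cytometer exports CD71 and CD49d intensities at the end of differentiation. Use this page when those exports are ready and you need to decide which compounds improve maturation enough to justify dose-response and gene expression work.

1. **Do not rank by marker loss.** Heme-deficient, iron-loaded cells can be low for both markers while immature, so this could reward the wrong compounds. Requiring both to fall does not remove a shared bias.

2. **Rank by blinded May-Grünwald-Giemsa cytospins.** Score vehicle and wild-type wells first, then look for compounds that yield smaller cells with more condensed nuclei. Color is unreliable when heme varies.

3. **Include 1 mM 5-aminolevulinic acid as a rescue control.** It bypasses ALAS2, so more heme, more late forms and fewer ring sideroblasts on Prussian blue support a correctable, heme-dependent defect. Extra heme alone does not prove maturation.

4. **Give each expression assay an earlier wild-type harvest.** Choose one that looks no more mature than the mutant sample, because sorting on these markers could mismatch stages. Deficits that remain are unlikely to come from delay alone.

5. **Plot flow against slide scores and report conflicts.** Evidence for the reversal is sparse, and this tests it locally. Resume flow ranking only for conditions where morphology validates it.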